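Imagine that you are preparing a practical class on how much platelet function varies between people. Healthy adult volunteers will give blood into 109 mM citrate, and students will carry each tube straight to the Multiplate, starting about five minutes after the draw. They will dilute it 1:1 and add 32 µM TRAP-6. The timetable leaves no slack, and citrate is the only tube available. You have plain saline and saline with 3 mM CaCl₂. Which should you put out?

In citrated blood, the diluent that gives more TRAP aggregation changes as the sample ages. Most of you would choose calcium, because citrate binds it. From half an hour onward you would be right, by about 20 units. At five minutes you would be wrong by about as much. The calcium response is still some 30% below its later level, while the saline response is already there.

Given a free hand, you would use hirudin tubes with saline, or wait 30 to 120 minutes and use calcium. This class can do neither.

Why the order flips is still a puzzle, and handling of the first run could have a share in it. So rehearse. Split a citrate tube from each of five or six donors, warm both diluents equally, and run both at five and 30 minutes, switching channels between donors. Should calcium come out ahead both times, keep it. Otherwise, with saline ahead early, put out plain 154 mM NaCl and give the students a reference range made with saline at five minutes.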